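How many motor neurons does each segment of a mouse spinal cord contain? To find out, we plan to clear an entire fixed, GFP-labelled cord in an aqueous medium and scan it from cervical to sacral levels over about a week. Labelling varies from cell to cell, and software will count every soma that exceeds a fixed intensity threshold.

Each count comes from the fluorescence remaining when its tile is acquired. In plain matching solution, GFP in cleared mouse cord fades over the week. Weak sacral cells can therefore miss a threshold that identical cervical cells pass, mimicking a smaller population.

Comparable counts thus require steadier fluorescence. EDTP (Quadrol) reduces fading enough that signal looks stable for about a week. After delipidation, use 1% EDTP in 25% urea, 22.5% sucrose, 22.5% antipyrine and 10% triethanolamine, all by weight. Mount this cord in 2% agarose made with that mixture, and scan at low exposure.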